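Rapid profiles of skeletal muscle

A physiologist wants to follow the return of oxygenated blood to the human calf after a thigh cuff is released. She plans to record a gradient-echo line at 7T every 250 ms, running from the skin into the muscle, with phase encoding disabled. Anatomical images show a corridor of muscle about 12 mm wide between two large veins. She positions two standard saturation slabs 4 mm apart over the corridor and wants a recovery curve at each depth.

The displayed gap does not establish that the veins are excluded. A slab's transition width scales roughly as its thickness divided by the pulse's time-bandwidth product. Slabs covering a calf can therefore leave signal well inside their drawn borders, and all of it enters the curves.

Calibrate with phase encoding on, the experimental timing and an unsaturated reference. For thickness T and signed gap G, centre the slabs at ±(T + G)/2. Start at +4 or +5 mm and reduce G. Some systems give a usable line with a positive gap, whereas others require overlap. Continue below zero only while enough centre signal survives, since the slabs also suppress the corridor.

At each setting, average about ten cross-line profiles. Measure the full width at half maximum (FWHM), retained centre signal, and the fraction of signal outside both the FWHM and the intended width. Keep the narrowest setting with adequate temporal SNR.

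Expect roughly 6–9 mm. About 4 mm requires programming thin, sharp inner bands with thick outer bands. These estimates come from head imaging, so confirm them in the leg.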